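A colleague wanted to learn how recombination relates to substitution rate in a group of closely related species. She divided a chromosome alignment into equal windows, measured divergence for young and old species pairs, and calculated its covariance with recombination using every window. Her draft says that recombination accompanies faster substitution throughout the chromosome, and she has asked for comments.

Recalculate using only the chromosome's middle half, after confirming that divergence turns upward at the ends. Rapidly diverging, highly recombining tips can outweigh an opposite interior relationship, so trimming may actually flip the sign.

Graph the full and interior covariances against split time, and report them separately. If interior values are negative and sink with age, "throughout" is wrong: substitution there is slower where recombination is higher. Purifying selection would be a plausible, unproven explanation.

Not every group finds this reversal, so try other boundaries and chromosomes before rewriting.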